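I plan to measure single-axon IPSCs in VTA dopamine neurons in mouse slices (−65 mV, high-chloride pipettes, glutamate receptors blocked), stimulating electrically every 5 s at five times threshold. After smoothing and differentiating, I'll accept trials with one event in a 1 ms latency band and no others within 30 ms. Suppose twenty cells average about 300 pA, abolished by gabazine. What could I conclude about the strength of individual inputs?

Gabazine tells you that these are GABA-A currents, so the question is how many axons produce each one. Just at threshold, you might recruit only the most excitable fibre. At five times threshold you excite a much larger volume of tissue, which in the VTA probably contains several axons contacting your cell.

Would your selection catch that? Differentiating separates events with distinct onsets, but axons fired by one shock over a short distance can arrive within a fraction of a millisecond of each other. Their currents merge into one rising phase, especially after smoothing, and pass both criteria. Six inputs of 50 pA could look like one of 300 pA, and recording twenty cells just repeats the bias.

You would need to lower the stimulus until failures appear, then look for all-or-none responses whose amplitude stays constant over a small range of intensities. As planned, 300 pA describes a probably compound IPSC. It is at best a rough upper bound on the average recruited input, and it does not establish single-axon strength.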